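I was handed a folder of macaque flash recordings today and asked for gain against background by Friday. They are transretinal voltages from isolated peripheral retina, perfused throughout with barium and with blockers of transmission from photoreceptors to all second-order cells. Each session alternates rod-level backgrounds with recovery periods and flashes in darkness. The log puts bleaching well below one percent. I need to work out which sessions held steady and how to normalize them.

Ordinarily I would use the repeated dark blocks to check drift, and the weakness of that approach is that dark gain can depend on earlier illumination. In On parasol cells, the circuit suppresses weak dark responses, and exposure appears to relax that suppression even with negligible bleaching. For those cells I would want dark data first, followed by a recurring reference around 0.05 isomerizations per rod per second.

But transmission is blocked in these sessions, and barium removes the glial component. I am looking at the rods' own summed response, so the downstream nonlinearity cannot contribute. The dark blocks should serve perfectly well.

I will subtract the baseline from each sweep and divide dim-flash amplitude by flash strength. Then I will plot the recovered dark gains against time and remove stretches that stay shifted beyond their sweep-to-sweep uncertainty. For the rest, I will divide each background's gain by the average of the dark gains on either side. Finally, I will fit 1/(1 + I/I0) against background I and report I0, the level that halves gain, for each retina.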